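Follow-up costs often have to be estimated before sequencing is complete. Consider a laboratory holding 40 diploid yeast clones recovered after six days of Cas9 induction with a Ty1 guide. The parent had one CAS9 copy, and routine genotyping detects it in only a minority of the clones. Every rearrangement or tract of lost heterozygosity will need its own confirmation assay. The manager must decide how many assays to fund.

Multiply all the clones by the yield expected from a brief pulse: 40 × 3 gives about 120 assays. Counting only CAS9-positive clones would leave the work badly underfunded. The others probably lost the gene as a consequence of cutting, and they keep the alterations acquired up to that point. Scaling by induction time errs in the opposite direction, since cutting ends after CAS9 is lost and cells that continue cutting seldom survive. The multiplier is provisional, having a narrow experimental basis, and should be revised when the first genomes are read.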